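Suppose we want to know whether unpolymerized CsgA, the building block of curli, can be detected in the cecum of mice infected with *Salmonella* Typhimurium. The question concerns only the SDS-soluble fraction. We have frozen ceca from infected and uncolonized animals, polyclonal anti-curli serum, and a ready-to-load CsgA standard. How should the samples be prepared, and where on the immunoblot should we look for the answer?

Begin with what produces a band. A protein has to dissolve and enter the gel before it can migrate to its expected position. Unpolymerized CsgA dissolves in SDS, whereas assembled curli withstand boiling in it. Centrifuging a boiled sample therefore leaves soluble subunits in the supernatant and collects fibers in the pellet.

Anyone measuring fibers must next break down that pellet, and this is where a missing monomer can mislead. With colon from infected mice, one formic acid treatment leaves anti-curli signal in the well, although purified curli yield subunit bands. The default for that job is three rounds of acid, freezing and lyophilization, with the wells blotted.

Our question, however, excludes fibers by design. The molecules of interest are already dissolved, so repeated acid treatment has nothing to contribute. Applying acid to the whole tissue could even release subunits from fibers and mix them with the pool we want to examine. The ordinary procedure follows from this.

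1. Grind each cecum under liquid nitrogen.
2. Boil 50 mg of powder for 10 minutes in 500 µL of 1× SDS sample buffer.
3. Centrifuge for 5 minutes at 25,000 × g, and move the supernatant to a clean tube without disturbing the pellet.
4. Load equal volumes of the supernatants on an SDS gel. Include the standard to locate CsgA, and identically prepared uncolonized cecum to reveal nonspecific bands.
5. Transfer, probe with the anti-curli serum, and look for a band that aligns with the standard's monomer and is missing from the uncolonized control.

The conclusion applies to the fraction loaded, so a blank lane is recorded as "CsgA not detected in the SDS-soluble fraction." Go ahead without acid extraction, and read the monomer position.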